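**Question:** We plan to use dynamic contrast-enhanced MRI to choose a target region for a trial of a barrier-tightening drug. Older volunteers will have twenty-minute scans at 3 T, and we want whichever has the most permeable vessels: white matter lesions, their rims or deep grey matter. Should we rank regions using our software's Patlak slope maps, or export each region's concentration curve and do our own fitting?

**Best answer:** You would be ranking walls by how much crosses them, in tissues that contain different amounts of wall. Any such total grows with the area available, so a large, tight boundary can pass more than a small, leaky one.

Your slope, PS, approximates permeability times vessel surface. Grey matter could win simply by being rich in vessels, while lesions with sparse, leaky ones could lose, sending the trial after the wrong tissue.

Export the curves, because the slope needs to be read alongside the intercept, plasma volume (vp). Fit both for each person and region. Labs disagree on whether vp is raised or lowered in lesions and rims, so check yours. Then model PS by region with and without vp as a covariate, allowing for repeated measures, and report vp and both sets of contrasts with confidence intervals.

Keep lesions on your shortlist even if adjustment erases their excess. They can have fewer, wider vessels, which hold more plasma per unit surface, so vp can overcorrect. For a ranking of permeability itself, divide PS by a separate surface estimate, such as one from vessel architecture imaging.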